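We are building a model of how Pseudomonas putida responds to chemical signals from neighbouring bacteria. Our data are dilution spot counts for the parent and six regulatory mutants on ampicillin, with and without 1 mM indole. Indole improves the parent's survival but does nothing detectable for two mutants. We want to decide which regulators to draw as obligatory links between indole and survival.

A hasty diagram would make both regulators obligatory, although either deletion might merely have changed how much indole works.

Consider how a count arises. At antibiotic dose a and indole dose i, the viable count N(a,i) is the inoculum multiplied by the fraction tolerating indole and the fraction of those withstanding antibiotic. Dividing by N(0,i) cancels the first two factors. Comparing with indole-free survival then gives protection:

P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)].

Deleting an obligatory link predicts P near zero at every tolerated dose. Shifting the response can also give zero at 1 mM, but leaves protection elsewhere. To separate these explanations, you must vary i.

Therefore choose ampicillin doses that inhibit each strain strongly and similarly. Cross these, and antibiotic-free controls, with 0, 0.1, 0.25, 0.5 and 1 mM indole, enclosed separately because the vapour protects. Count at 24 hours. If curves stay flat, add 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses.

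Draw an obligatory link, within that range, only for a flat curve that complementation restores. Evidence for shifts is qualitative and mostly from P. aeruginosa with ampicillin, so let your curves establish their direction.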